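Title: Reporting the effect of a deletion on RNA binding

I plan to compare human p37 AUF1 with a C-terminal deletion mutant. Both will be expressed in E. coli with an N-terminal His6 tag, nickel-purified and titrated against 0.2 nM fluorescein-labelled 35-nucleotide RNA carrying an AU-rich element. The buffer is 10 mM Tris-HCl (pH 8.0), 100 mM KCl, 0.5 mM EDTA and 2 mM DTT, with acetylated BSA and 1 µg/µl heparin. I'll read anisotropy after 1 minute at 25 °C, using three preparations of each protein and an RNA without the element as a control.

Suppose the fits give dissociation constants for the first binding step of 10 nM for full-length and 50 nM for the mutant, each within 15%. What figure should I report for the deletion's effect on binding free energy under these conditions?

Anisotropy rises as protein binds the labelled RNA and slows its tumbling. With RNA at 0.2 nM, far below either dissociation constant, free protein is essentially the protein you added. Each constant gives a standard binding free energy through ΔG° = RT ln Kd, so the deletion's effect depends only on their ratio.

The His6 tag could shift the absolute affinities, but any contribution shared by both proteins cancels in that ratio. To matter, it would have to act differently in the mutant. It is identical in both, sits at the opposite end of the sequence from the deletion, and is almost uncharged at pH 8.0, while salt and heparin further suppress weak nonspecific contacts. It gives no reason to adjust the result.

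At 298 K, ΔΔG° = RT ln(50/10) = 0.592 × 1.61 = 0.95 kcal/mol. Treating the two 15% errors as independent gives about 21% on the ratio, or 0.13 kcal/mol.

Report that the deletion weakens the first binding step by **0.95 ± 0.13 kcal/mol (4.0 ± 0.5 kJ/mol)**.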